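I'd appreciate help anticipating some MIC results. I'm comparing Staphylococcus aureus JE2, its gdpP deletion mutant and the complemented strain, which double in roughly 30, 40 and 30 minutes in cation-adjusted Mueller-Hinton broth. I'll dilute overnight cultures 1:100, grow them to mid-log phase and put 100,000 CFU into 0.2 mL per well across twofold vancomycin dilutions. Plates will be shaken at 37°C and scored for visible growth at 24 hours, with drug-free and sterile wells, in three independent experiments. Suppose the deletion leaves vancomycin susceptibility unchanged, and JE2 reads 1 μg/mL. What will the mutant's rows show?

Your 100,000 CFU in 0.2 mL gives 5 × 10⁵ CFU/mL, the standard inoculum, and using mid-log cells should keep the lag short for all three strains. If you set that inoculum by optical density, the smaller cells typical of gdpP mutants could shift the CFU delivered. However, a roughly twofold error rarely moves a vancomycin MIC, and you would need a much heavier inoculum for drug binding by cell walls to matter.

Once the cells are in the wells, the main question is whether the slower mutant could be growing but still invisible when you read the plate, giving a falsely low MIC. Obvious turbidity needs roughly 10⁸ CFU/mL, which is about eight doublings away. That takes around four hours for JE2 and five to six for the mutant, plus any lag. To remain invisible at 24 hours, the mutant would need a doubling time of about three hours or longer, more than four times its normal value. Vancomycin just below the MIC can delay growth, but its concentration response is steep, so only an already borderline well is likely to be affected. A somewhat lower final density would still be easy to see.

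You should therefore expect the mutant's rows to show growth in the drug-free wells and up to 0.5 μg/mL, with clear wells at 1 μg/mL and above. Its MIC should be 1 μg/mL, matching JE2 and the complemented strain, with the occasional one-dilution variation normal for this assay.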